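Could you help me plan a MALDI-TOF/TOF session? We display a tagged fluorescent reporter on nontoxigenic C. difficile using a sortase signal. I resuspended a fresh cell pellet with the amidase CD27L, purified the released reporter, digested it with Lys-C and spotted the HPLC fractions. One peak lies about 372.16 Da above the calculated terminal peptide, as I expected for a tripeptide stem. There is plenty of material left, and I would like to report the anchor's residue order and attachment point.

The detail that matters is your fresh pellet, which brought its own wall hydrolases into the digest. CD27L treatment of intact cells can yield stems beginning at D-Glu, despite the amidase annotation. A tetrapeptide missing L-Ala has exactly the formula of your expected tripeptide, so your alanine is probably C-terminal.

1. List stems with and without L-Ala, including dimers with one or both stems trimmed. The normal order is L-Ala, D-Glu, meso-diaminopimelate (mDAP) and D-Ala, with Gly occasionally fourth.

2. End the reporter peptide at the sorting threonine. Add 71.0371 Da per Ala, 129.0426 per Glu, 172.0848 per mDAP and 57.0215 per Gly. Prioritize additions of 372.164 Da for positions 2–4, 301.127 for positions 2–3, 358.149 for the Gly variant and 673.292 for a dimer of the first two.

3. Spend most of the session fragmenting your peak, because this decides the order. Loss of 129.043 Da with Ala retained, leaving y ions shifted by 243.122 Da, puts Glu first. Loss of 89.048 Da puts Ala at a C terminus. An untrimmed tripeptide should instead lose 71.037 and 200.080 Da. Require several concordant ions that the reporter's residues cannot explain.

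4. Identify the attachment residue from threonine-containing y ions carrying only mDAP (+172.085 Da). If you find the dimer, loss of its sole alanine from a C terminus supports a 3→3 cross-link.

5. Inspect the same and neighboring spots for related species. Alanine-free stems corroborate trimming. A peak about 18 Da heavier that readily sheds the excess may be a water adduct.

If fragmentation fails, draw D-Glu first and D-Ala last, and call the order provisional. Stereochemistry is inferred from wall chemistry either way.

The evidence for trimming is narrow, so let your own spectra decide. It is also unsettled whether CD27L or a cellular enzyme makes the cut, which you could test by digesting purified, enzyme-free walls.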